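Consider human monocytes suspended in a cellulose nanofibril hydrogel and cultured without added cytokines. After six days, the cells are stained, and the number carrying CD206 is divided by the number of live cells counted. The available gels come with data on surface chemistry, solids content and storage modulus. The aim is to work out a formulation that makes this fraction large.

Select phosphate as the surface group first. The measured fraction reflects how cells respond to the surrounding fibrils. If negative charge sufficed, equally stiff, similarly substituted gels would be equivalent. Yet phosphate converts most cells, carboxylate about half as many, and sulfate fewer, for reasons still unknown.

Next, preserve that environment. Final solids equal starting solids multiplied by each dilution factor. Adding one volume of 10× PBS to 19 of gel, then one of cells to 20, gives 0.5% × 19/20 × 20/21 ≈ 0.45%. Evidence is sparse, so verify induction against same-donor controls.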